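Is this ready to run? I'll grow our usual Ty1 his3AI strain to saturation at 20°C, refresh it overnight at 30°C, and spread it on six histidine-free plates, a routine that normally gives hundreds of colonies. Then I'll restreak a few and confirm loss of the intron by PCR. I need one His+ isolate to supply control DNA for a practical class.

You have a lot of growth ahead of selection, which gives unburdened cells the chance to crowd out burdened ones. That is possibly why plasmids encoding bacterial phage defences can emerge broken from ordinary cloning strains.

Your His+ fraction may well shrink, probably because Ty1 activity carries a cost. Regrowth reduces it, and early stationary harvests can lower apparent rates about sixfold. Anyone measuring mobility should therefore match doublings, harvest in mid-exponential phase and plate directly.

To mislead you, though, the loss would have to feed into a number that you use. You need just one verified clone from a routine that supplies hundreds, and its spliced HIS3 is an equally good template however rare it was in the flask. Run the plan as written.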